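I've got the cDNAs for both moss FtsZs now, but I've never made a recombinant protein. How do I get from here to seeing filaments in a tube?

I'd express each in E. coli, purify it, add GTP and look by negative stain EM. Allow about a month. Assuming yours are Physcomitrella FtsZ1-2 and FtsZ2-1, they need unusually alkaline buffers, as they aggregate at neutral pH or in high salt. Adjust pH with KOH, since sodium inhibits them.

1. Remove the predicted chloroplast transit peptide (86 residues for FtsZ1-2, 42 for FtsZ2-1), checking the boundary against bacterial FtsZ, and clone the rest behind His-SUMO in a pET vector. Sequence both constructs.
2. Grow a litre of transformed Rosetta(DE3) to an OD600 of 0.6, then induce with 0.3 mM IPTG overnight at 18 °C.
3. Sonicate cold in 25 mM glycine pH 9.5, 100 mM KCl, 1 mM magnesium chloride, 20 mM imidazole and 5% glycerol. Spin, bind to nickel resin, wash and elute with 250 mM imidazole. Keep every fraction for a gel.
4. Cleave with Ulp1 and 0.5 mM GDP while dialysing out the imidazole, pass over nickel again and gel filter. Use pH 9.5 with 150 mM KCl or pH 10.5 with 50 mM, whichever keeps more of a test portion soluble. Snap freeze small aliquots.
5. Spin out aggregates, then incubate 5 to 10 µM protein in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM magnesium chloride, 5% glycerol and 5 mM GTP for 10 minutes at 25 °C.
6. Apply to glow-discharged carbon grids, wash three times with water and stain with 2% uranyl acetate, with your EM facility's help.

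Try each protein alone and both mixed, with GDP controls. Light scattering is quicker for screening conditions, and E. coli FtsZ in its usual pH 6.5 buffer makes a good positive control. Test solubility in a 10 ml culture before scaling up, and switch to an MBP fusion if it's poor.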